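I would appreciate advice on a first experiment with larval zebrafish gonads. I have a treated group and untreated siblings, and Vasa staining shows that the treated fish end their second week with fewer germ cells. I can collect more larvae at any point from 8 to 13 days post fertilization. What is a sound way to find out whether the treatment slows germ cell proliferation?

Most people would add EdU to the water and trust it once somatic cells lit up. At these ages, however, most gonadal soma can label while multiplying germ cells show nothing, making both groups look dormant.

Use antibodies against phospho-histone H3 and Vasa on closely stage-matched larvae, so that nothing depends on analog uptake. You might expect too few positives from a mitotic marker, but two choices help make it practical. Detect it with an HRP-conjugated secondary and fluorescent tyramide, and accept signal filling the nucleus even without a metaphase or anaphase figure. Around day 10, something like half of control germ cells may qualify.

Take optical sections no more than 5 µm apart through each gonad, divide positive germ cells by total germ cells, and multiply by 100. Do not convert this to a division rate, since G2 cells may contribute.

Results are not uniform across laboratories, so verify yours with germ cell counts on days 8, 10, 12 and 14. Counts may separate about two days after the staining does. Add TUNEL to check for cell death.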